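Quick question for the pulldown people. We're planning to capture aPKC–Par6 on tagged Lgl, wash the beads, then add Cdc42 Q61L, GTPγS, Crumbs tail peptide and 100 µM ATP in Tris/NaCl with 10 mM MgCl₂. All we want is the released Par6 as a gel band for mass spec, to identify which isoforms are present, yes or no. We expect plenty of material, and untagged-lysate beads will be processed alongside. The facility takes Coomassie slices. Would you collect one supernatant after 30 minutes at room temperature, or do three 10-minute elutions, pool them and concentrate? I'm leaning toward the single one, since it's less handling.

ATP and magnesium will let the captured aPKC phosphorylate Lgl, which weakens their association and works in favor of release. The kinase may phosphorylate other proteins in the tube too, but a few modified peptides will not prevent isoform identification. At 100 µM, ATP should be ample for an ordinary pulldown, and the small amount of ADP formed in half an hour gives me little reason to refresh the buffer.

The 10 mM magnesium also slows nucleotide exchange on Cdc42, so the GTPγS may load poorly. That would matter more with wild-type protein, whereas Q61L hydrolyzes GTP very slowly and should be largely active already. Cdc42 and the Crumbs peptide both bind Par6 and will accompany it into the supernatant, but SDS will separate them. The peptide will run near the dye front, and Cdc42, at about 21 kDa, runs well below Par6. A GST-tagged version could run closer, although mass spectrometry can identify Par6 in a slice containing other proteins.

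Thirty minutes at room temperature allows some proteolysis and some shedding of bait or background proteins. Washing will have removed most lysate proteases, and the untagged-lysate beads will show nonspecific recovery. Three ten-minute elutions involve the same total warm incubation, so they offer no protection on either count.

What repeated elution could improve is yield, by removing released complex before it rebinds and recovering liquid trapped among the beads. If isoforms release at different rates, a single collection could also skew their proportions. But the readout is presence or absence, plenty of material is expected, and a Coomassie-visible band is generally well above what identification needs. A very scarce isoform could be missed by either method. Meanwhile, pooling triples the volume, and concentrating it exposes Par6 to a membrane and more plastic, where some of the extra yield would be lost, while also concentrating the added Cdc42.

I would collect the single supernatant after 30 minutes, as you were inclined to do.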